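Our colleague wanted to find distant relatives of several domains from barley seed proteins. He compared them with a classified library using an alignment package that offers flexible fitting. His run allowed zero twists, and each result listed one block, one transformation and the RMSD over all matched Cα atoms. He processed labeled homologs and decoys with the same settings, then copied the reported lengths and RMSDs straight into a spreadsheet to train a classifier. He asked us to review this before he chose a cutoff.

Unrelated proteins contain similar short fragments, so moving those fragments independently can give a low RMSD even when the overall arrangements differ. Whenever an aligner reports RMSD after such bending, decoys look more like homologs, even if the bends were few and penalized. The remedy then is to retain the matches and refit the original coordinates as one rigid body.

This run, however, allowed zero twists. Each alignment has a single transformation, and its RMSD covers every matched pair. The spreadsheet therefore already holds rigid RMSDs, and refitting would add nothing. He can use the reported values and continue as planned.

1. He should split the labeled pairs by superfamily, reserving some superfamilies for testing.
2. For each pair, he should calculate s = RMSD − mN, where N is the number of matches and low values favor homology. Length matters because a close fit over a short stretch is easy to find by chance.
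3. Using the training pairs only, he should select the m and cutoff that exclude the most decoys while retaining the share of homologs he needs, such as 90%.
4. He should measure sensitivity and true negative rate on the reserved superfamilies. Hard decoys need their own figure, since random pairs are easier to reject and flatter the classifier.
5. He can then apply the fixed rule to the barley hits. If he wants p-values, he should subtract the mean score of random unrelated pairs, divide by their standard deviation and take the lower normal tail, after confirming that their scores are roughly normal.

The ordinary cautions remain. A true relative with a large hinge motion may be missed, so suspected cases merit inspection and perhaps separate scoring of their domains. A good score also does not prove common ancestry among proteins with the same fold. Neither point calls for changing his RMSD column.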